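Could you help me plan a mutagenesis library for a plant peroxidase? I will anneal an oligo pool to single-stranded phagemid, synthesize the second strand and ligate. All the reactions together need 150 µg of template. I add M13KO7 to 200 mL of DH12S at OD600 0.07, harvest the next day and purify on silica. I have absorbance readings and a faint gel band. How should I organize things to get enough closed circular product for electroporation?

Your library depends on template supply, so begin by remaking the template. In DH12S with M13KO7, output reflects how many cells are infected at the outset, and waiting until OD600 0.6 should give several times more DNA. Surplus helper cannot replace missing cells, and expanding the culture after infection can eliminate production.

Grow the whole 200 mL to 0.6 in a 2 L baffled flask. Add three pfu per cell, which is 3 × 0.6 × 8 × 10⁸ × 200, or roughly 3 × 10¹¹ pfu. Incubate at 37 °C for 30 minutes still and 90 minutes shaking. Add kanamycin to 75 µg/mL and continue overnight in the same volume.

Not every lab sees this benefit, so run your old conditions alongside and compare digested particles from 1 mL of each on 0.7% agarose.

Then precipitate with PEG, lyse, and purify by anion exchange, because silica-purified template can give mostly nicked or linear product. Confirm that one small synthesis reaction gives closed circles before committing the oligo pool.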